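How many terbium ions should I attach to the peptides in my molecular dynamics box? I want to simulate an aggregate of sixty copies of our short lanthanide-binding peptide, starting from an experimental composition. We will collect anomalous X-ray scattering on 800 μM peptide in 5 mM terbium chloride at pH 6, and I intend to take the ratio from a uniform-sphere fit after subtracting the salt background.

That route would load your peptides with some ten times too much terbium, background subtraction notwithstanding. A uniform sphere treats every ion concentrated in the aggregate as peptide-bound. Give the sphere a peptide-free terbium chloride phase in addition to the peptide–terbium complex and water, then fit the nonresonant, cross and resonant terms jointly. Use only the complex's ratio, recording it as a model-derived estimate because the phases can offset one another. If it comes out near the expected two, start your sixty peptides with about 120 bound ions.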